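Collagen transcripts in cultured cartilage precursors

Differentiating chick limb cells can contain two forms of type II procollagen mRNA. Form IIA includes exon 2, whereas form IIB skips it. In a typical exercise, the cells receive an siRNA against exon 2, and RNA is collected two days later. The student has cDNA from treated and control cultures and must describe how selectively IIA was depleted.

Selectivity cannot be read from a sequence alignment. Transcripts without the target site often shift reproducibly, upward with some siRNAs and downward with others, although usually less than the target does. IIB must therefore be measured for each siRNA.

Assay IIA, the IIB junction and a common region, preferably for four individual siRNAs in three independent transfections. Subtract the reference gene's Ct to obtain ΔCt, subtract the non-targeting control's ΔCt to obtain ΔΔCt, and calculate 2^(−ΔΔCt). Report IIA as T, IIB as S, and T/S.

Suppose T is 0.30. Taking IIB as unchanged gives a ratio shift of 0.30, but the true value is 0.25 if S is 1.2 and 0.40 if S is 0.75. The shortcut understates the first skew and flatters the second siRNA's selectivity.

Accept an siRNA when both T and T/S lie clearly below one. The evidence for sibling shifts is narrow, and some siRNAs produce none, so check that each shift recurs and exceeds the difference between independent control transfections.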